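A leaf cell glowing both red and green contains at least two founding virus genomes, so the frequency of such cells is used to estimate founder numbers. I read that the colours can contribute unequally, for unknown reasons. Assume equal shares, and the calculation explains the scarcity of two-colour cells by reporting too few founders.

What I take from this is that an error in a number I supply resurfaces in the number I ask for.

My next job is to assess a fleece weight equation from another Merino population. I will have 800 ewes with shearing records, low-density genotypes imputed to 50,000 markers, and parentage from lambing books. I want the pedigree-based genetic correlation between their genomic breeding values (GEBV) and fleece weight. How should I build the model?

My version of equal shares would be a GEBV with no residual, and my founder number is the correlation. Variation that doesn't follow the pedigree would swell the genetic variance, and should make the equation look worse. Unlike colour imbalance, though, this can err both ways, since omitting a positive residual covariance should flatter it. I therefore have two assumptions to release.

Cattle GEBV, fully heritable on paper, can show heritabilities near 0.4, probably through imputation and pedigree errors. In sheep I only suspect this, so I'll first fit the GEBV alone and check parentage, sample identity and imputation if heritability is clearly below one. In the joint fit I'll estimate both residual variances, plus their covariance, because each ewe provides both records.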